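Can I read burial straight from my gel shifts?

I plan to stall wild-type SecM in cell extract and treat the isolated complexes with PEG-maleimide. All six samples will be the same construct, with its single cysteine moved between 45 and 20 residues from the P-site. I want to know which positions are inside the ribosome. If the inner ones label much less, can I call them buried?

Yes, provided the fall is sharp and labelling stays low towards the P-site. Raw fractions mislead when you compare different constructs whose exposed cysteines level off at different heights. An extended chain can then label less than a compact one, and you have to compare where each drops from its own plateau.

Your samples all belong to one construct. Anything that lowered its labelling throughout would affect every position and could not create a step. Plot the shifted fractions as they are, and assign the positions inward of the step as buried.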